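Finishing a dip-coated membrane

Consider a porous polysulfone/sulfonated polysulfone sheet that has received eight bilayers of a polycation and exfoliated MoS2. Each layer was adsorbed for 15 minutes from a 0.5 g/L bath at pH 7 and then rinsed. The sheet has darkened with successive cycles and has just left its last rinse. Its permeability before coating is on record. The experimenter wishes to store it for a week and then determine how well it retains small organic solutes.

Dry the sheet partially, at 60 °C for 10 minutes, before storing it in water. Immediate immersion seems gentler, but charge attraction alone may fail to hold the fresh layers, which can lift away as a brown film. Avoid complete drying, which ruins the support's permeability. The brief treatment costs roughly 20 percent of the permeability with a nanosheet polycation, and about twice that with free polymer. This advice rests on visual observations of one support type, so confirm it by checking neutral-solute rejection before and after storage.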